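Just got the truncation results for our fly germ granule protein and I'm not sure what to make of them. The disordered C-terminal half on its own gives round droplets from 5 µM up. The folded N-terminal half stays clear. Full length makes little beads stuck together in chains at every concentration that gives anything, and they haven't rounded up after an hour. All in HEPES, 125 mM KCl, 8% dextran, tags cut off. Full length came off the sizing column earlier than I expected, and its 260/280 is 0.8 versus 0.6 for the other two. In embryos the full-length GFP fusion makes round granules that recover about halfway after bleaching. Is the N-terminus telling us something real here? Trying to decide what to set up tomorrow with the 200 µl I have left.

Possibly, but my first suspect is co-purified RNA. A 260/280 of 0.8 suggests a little nucleic acid, which could explain both the early elution and droplets that set before they can fuse. The other good candidate is that the N-terminus oligomerises and crosslinks the tails. Either could matter in vivo, where half recovery fits a partly immobile granule, though it doesn't validate the chains.

Tomorrow, use 10 µl reactions at one concentration that gives chains, and spend no more than half your stock. Pretreat full length with about 50 µg/ml RNase A or buffer for 30 minutes at room temperature, before adding dextran. Run each at 0, 2, 4 and 8% dextran, since that much crowder may itself arrest the droplets. Include the C-terminal half with and without RNase, and with a little added RNA. Image immediately, at ten minutes and at an hour.

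If RNase gives round droplets, RNA is responsible, especially if adding it makes the C-terminal half form chains. If only lowering dextran helps, you were driving it too hard.

If neither helps, oligomerisation moves up, although bound RNA can be protected. Check the plentiful N-terminal half by SEC-MALS, and make the next full-length prep with nuclease, a 1 M salt wash and a heparin step. Chains and early elution persisting at a ratio near 0.6 would point to a real N-terminal effect. If that prep is a large, stable oligomer, try an assembly-defective mutant, since crowder can clump intact oligomers whose free subunits would form droplets.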